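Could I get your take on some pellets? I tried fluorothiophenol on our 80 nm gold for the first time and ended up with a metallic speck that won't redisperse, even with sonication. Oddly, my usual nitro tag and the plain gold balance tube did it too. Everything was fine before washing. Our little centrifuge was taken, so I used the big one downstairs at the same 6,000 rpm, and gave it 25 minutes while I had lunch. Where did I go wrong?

You almost certainly spun them too hard. A bigger rotor gives more force at the same rpm, and 25 minutes packed the gold irreversibly. The plain gold failing too clears your new tag.

1. Start with fresh colloid, as metallic specks won't recover.
2. Set the speed by force, using g = 1.118 × 10⁻⁵ × radius in cm × rpm². Match your little centrifuge, or try 1,000 to 1,500 g for 10 minutes for 1 mL portions.
3. Remove the supernatant promptly, leaving about 50 µL, and flick the pellet loose before topping up.

Try plain gold first, looking for a soft pellet that disperses easily. If the supernatant stays coloured, spin it again separately and pool the pellets.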